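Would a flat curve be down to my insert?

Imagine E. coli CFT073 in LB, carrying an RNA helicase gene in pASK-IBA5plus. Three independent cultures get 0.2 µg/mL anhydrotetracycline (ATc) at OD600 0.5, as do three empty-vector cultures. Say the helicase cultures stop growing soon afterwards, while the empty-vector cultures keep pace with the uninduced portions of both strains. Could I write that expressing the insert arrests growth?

Yes, that would be the right reading.

There is a situation in which poor growth after ATc misleads people with this very strain and plasmid. When 0.2 µg/mL goes into LB at inoculation, CFT073 carrying empty pASK-IBA5plus is slowed, although the plasmid-free host is not significantly affected. Someone comparing only induced and uninduced construct cultures could then credit the insert with an effect of ATc and the vector together.

You would be adding ATc at OD600 0.5. At that density, the same dose causes no detectable inhibition of the empty-vector strain, and the control curves you describe would agree. You would also have the proper comparison, with both strains receiving the same dose at the same density and differing only in the helicase gene. Whatever lies behind the slowdown after early induction, it gives you no reason to doubt this arrest.

Plot the construct and empty-vector curves together, give the dose and induction density in the legend, and report that expressing the helicase arrests growth under those conditions.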